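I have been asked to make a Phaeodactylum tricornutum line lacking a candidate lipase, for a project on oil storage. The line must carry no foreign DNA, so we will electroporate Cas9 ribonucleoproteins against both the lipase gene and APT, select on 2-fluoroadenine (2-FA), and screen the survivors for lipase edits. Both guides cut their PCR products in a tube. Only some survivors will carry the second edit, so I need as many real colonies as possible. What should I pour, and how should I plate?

The usual approach would be to add the selective drug to our normal agar and nothing else. Its flaw is that it recovers substantially fewer APT knockouts than agar that also contains adenine, and every lost colony is a lost chance at a lipase mutant.

I would not have predicted that from the pathway. The knockouts lack the enzyme that salvages adenine, they make their own purines, and adenine harms wild-type cells. It might even be expected to shield unedited cells from the drug. Yet recovery improves and selection stays effective. The mechanism is unknown, so I must judge the medium by how many freshly edited cells it recovers.

My plan is as follows.

1. I will electroporate the cells, including a guide-free control, and give them about two days without selection so that existing APT protein can decline.
2. I will pour half-salinity L1 agar with 10 µM 2-FA (1.53 mg/L) and 5 µg/ml adenine (5 mg/L of the free base). This is the step I must get right.
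3. I will plate the whole transformation at several densities to find one that gives separate colonies without background growth.
4. Evidence for the size of the gain is thin, so I will divide the first transformation equally between 2-FA plates with and without adenine. The guide-free control goes on both and should stay clear. Viability checks go on plain medium, since adenine inhibits unedited cells.
5. After two weeks or more, I will restreak colonies and genotype both alleles of APT and of the lipase gene. Resistance alone does not establish a lipase edit.
6. For each medium, I will calculate yield as colonies multiplied by the fraction confirmed as edited, divided by cells plated.

The dose and recovery time are working values that may not be optimal. Our wild-type stock will stay in its ordinary medium.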